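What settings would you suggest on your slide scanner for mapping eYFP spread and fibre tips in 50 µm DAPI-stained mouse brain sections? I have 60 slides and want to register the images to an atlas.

I'd use 10x widefield at roughly 0.65 to 1.3 µm per pixel, 16-bit, with 10% tile overlap and shading correction. Autofocus on DAPI at several points per section. One plane is enough for spread and tips.

Start around 10 to 30 ms for DAPI and 50 to 200 ms for eYFP, using a YFP or FITC filter. Keep the brightest injection site just below saturation, then fix the exposures across animals. Rescan at 20x with a short z-stack only if you need cells or faint axons.

Save the originals and export downsampled images for QuickNII and VisuAlign, or use QuPath with ABBA. Take two slides through registration before batching the rest, checking that tissue detection captures whole sections, since alignment needs their outlines.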